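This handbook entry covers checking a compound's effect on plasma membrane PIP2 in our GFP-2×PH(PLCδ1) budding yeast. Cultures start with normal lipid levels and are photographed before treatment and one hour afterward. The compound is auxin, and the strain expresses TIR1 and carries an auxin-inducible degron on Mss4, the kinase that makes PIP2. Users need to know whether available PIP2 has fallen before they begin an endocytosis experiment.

1. Compare auxin and vehicle directly in this strain. Lowering PIP2 beforehand is useful when a compound must bind lipid that the probe probably shields. Auxin instead triggers destruction of Mss4, so the lipid itself runs down and no such competition arises.
2. Count membrane-labeled cells among more than 100 per condition in three experiments, to capture variation between cultures.
3. Read a shift into the cytosol as reduced PIP2. If labeling persists, check Mss4 degradation, because remaining kinase can replenish the lipid.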